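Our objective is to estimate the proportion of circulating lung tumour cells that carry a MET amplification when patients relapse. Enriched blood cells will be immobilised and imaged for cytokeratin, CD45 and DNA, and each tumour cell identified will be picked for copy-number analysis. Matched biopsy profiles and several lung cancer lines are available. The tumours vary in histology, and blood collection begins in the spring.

Cell identification will be validated first, because only visible cells get picked. Even pooled, directly conjugated antibodies can leave about nine-tenths of cytokeratin-poor cells below threshold. The MET estimate would then mainly describe cytokeratin-rich cells.

To increase brightness, fixed and permeabilised samples will be stained in two stages with Fc block. Stage one is 30 minutes in unconjugated mouse IgG1 clones AE1, AE3 and CK3-6H5, titrated from 5 µg/mL. Stage two is 20 minutes in IgG1-specific Alexa Fluor 488 secondary at 10 µg/mL, DAPI and CD45-PE. Three washes follow each stage. The CD45 clone must be of another subclass, here IgG2a 5B1, to keep the secondary off leukocytes.

Picking criteria for nucleated, cytokeratin-positive, CD45-negative cells will be defined on our weakest line, with unspiked and primary-omitted controls. We will document linearity and recovery (100 × detected / spiked) at approximately 10, 100 and 1,000 cells in replicate.

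The MET proportion will be reported for detected cells only, since cultured lines give limited assurance about recovery from patients.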